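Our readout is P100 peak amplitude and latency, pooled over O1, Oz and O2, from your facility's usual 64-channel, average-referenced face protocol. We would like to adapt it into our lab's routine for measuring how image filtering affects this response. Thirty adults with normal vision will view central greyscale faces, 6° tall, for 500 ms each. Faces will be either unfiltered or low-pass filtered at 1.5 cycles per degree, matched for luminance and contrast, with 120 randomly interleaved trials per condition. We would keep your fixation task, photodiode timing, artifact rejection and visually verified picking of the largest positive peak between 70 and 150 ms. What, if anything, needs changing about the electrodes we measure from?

Pooling O1, Oz and O2 works for ordinary faces because a central, reasonably large image with plenty of coarse contrast produces a broad positivity over both occipital lobes. What matters is whether your filtered faces will still do that, since a response that moved away from the cluster would look like a smaller one.

Position and size are unchanged, so both conditions stimulate essentially the same part of the visual field. Your cutoff corresponds to nine cycles per face height, which preserves the head outline and the broad light and dark regions carrying most of a face's contrast energy. With luminance and contrast matched, both versions should produce a clear P100 with a similar distribution.

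Fine detail can drive an early negativity near Oz, which can overlap the P100 and leave the positive maximum more lateral. That would be a serious concern for images dominated by high spatial frequencies, although labs report mixed results on how such images affect the P100. Both of your conditions are dominated by low frequencies, however, and the one with more detail is the ordinary face for which the protocol is already used. Any modest change from removing that detail is part of the filtering effect on the scalp response you have defined.

More lateral sites such as P7 and P8 would matter for the N170, but adding them here would risk mixing more of its onset into your peak. The average reference uses the same 64 channels in both conditions, and interleaving spreads drift in electrode contact and alertness evenly. Finally, 120 trials per condition should give similarly clean peaks, and a latency shift of even 10 to 20 ms should remain within your visually checked window.

Nothing about the electrodes needs changing for this comparison. Keep the O1, Oz and O2 pool for both conditions and run the protocol as planned.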